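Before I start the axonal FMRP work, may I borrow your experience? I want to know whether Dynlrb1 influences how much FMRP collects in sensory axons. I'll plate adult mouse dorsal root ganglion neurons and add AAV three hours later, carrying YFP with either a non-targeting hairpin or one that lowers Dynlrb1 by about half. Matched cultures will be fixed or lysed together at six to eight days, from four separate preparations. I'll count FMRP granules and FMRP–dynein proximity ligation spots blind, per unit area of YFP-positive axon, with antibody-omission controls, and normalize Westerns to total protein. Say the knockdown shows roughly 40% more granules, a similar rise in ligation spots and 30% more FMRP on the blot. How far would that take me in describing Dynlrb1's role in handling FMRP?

I picture a neuron that is axotomized, plated and infected, then regrows its axon while Dynlrb1 falls over several days. It needs Dynlrb1 to survive, so could I simply be measuring dying cells? That would require widespread injury by day eight. A gradual halving is much milder than complete loss, so I expect living neurons with somewhat impaired transport. Comparable neuron counts and unfragmented YFP axons in the same images would confirm that.

Next I picture FMRP in that narrow axon. With 40% more granules, there are more opportunities to sit near dynein, so ligation spots could rise by about 40% with no change in association per granule. Antibody omission cannot distinguish those possibilities.

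I would conclude that lowering Dynlrb1 increases axonal FMRP granules and total FMRP in the culture, which answers your question, ideally confirmed by rescue or a second hairpin. The blot argues against redistribution alone, while the ligation result fits the greater abundance without demonstrating tighter binding or stalling. To say that Dynlrb1 transports FMRP or promotes its clearance, I would need live granule tracking and measurements of FMRP synthesis and turnover.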